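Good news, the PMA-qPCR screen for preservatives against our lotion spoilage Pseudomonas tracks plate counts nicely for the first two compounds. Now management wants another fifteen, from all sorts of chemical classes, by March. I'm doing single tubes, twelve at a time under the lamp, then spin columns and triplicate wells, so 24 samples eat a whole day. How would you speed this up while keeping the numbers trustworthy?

I'd move the whole workflow into 96-well plates and drop the columns. Expose cells in deep wells, neutralize, wash, then transfer to a clear plate for PMA under a blue LED array. Check for even illumination once with killed cells across the plate.

For extraction, try 10 minutes at 95°C in a sealed PCR plate, spin, and use 2 µL of supernatant. Compare this with columns using your first two compounds, and switch to magnetic beads if lotion inhibits the PCR. Replace triplicate wells with single wells from three independent cultures. Every plate needs untreated, heat-killed and no-template controls, plus no-dye partners for each compound.

The bigger risk is that agreement for two compounds won't carry across classes. PMA reports membrane damage, so it generally suits quaternary ammonium compounds but can miss killing by isothiazolinones, bronopol or formaldehyde releasers. Spot 10 µL drops of serial dilutions from the same neutralized wells for every compound, and trust the colonies where the methods disagree. Dey-Engley broth is a good starting neutralizer, but verify it for each chemistry.

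Since Pseudomonas usually grows in a day or two, drop plates alone may be your quickest screen. Start with three concentrations at one contact time, and reserve at least five weeks for 28 day challenge tests of the finalists in lotion.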